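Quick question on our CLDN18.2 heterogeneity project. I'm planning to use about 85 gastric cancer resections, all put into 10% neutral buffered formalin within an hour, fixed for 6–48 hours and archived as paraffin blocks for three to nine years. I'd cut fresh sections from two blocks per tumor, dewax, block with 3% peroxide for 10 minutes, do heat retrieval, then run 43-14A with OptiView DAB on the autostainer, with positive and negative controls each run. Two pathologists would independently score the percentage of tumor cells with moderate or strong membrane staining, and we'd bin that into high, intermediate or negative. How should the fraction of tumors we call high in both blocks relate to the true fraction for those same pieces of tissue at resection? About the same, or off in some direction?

The main thing that could separate your result from the tissue at resection is loss of antigen, which would push tumors out of the high category. Three to nine years sounds long, but storage losses mostly affect cut sections exposed to air and moisture. Tissue inside a paraffin block is much better protected, and you are cutting fresh sections. To change the fraction appreciably, ageing would have to turn moderate staining into weak staining across many tumors, whereas it is likely to affect only a few borderline ones.

Fixation also deserves a thought, because run controls cannot tell you how each specimen was handled. However, formalin within an hour and 6–48 hours of fixation are standard conditions for this assay. The center of a bulky specimen might occasionally be underfixed, but normal gastric mucosa, where present, gives you a useful internal check, since it should stain strongly.

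Finally, requiring two high calls means that one undercall removes a truly double-high tumor. Conversely, one overcall can add a tumor whose second block falls just short. These errors partly offset each other, and a substantial net loss would require many truly high blocks to sit just above the cutoff. Diffusely strong and clearly negative blocks will rarely move.

I would expect the fraction called high in both blocks to be about the same as the true fraction for those pieces of tissue, give or take a few borderline tumors. Your plan is sound as it stands.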